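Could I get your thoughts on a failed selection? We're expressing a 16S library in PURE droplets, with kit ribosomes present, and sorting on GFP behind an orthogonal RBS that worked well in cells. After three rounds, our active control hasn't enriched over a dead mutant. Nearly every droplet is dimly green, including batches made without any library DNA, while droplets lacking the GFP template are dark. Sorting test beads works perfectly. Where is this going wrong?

Most likely the kit ribosomes are translating your reporter. The green needs GFP template but no library, which points to them, and the beads largely clear the sorter. An RBS that is orthogonal in cells can leak in PURE, where abundant ribosomes have no competing mRNAs. Your active 16S may also contribute very little, since it has to assemble into 30S first, and standard PURE supplies no free ribosomal proteins.

Pause the sorting and compare no 16S, dead mutant and active control in 10 µL bulk reactions. If all three match, background is swamping whatever activity you have. Leak varies between labs, so measure yours by comparing the orthogonal and a standard RBS reporter on kit ribosomes alone. Also test purified orthogonal ribosomes from cells, to confirm that the reporter can give a good signal here.

I would switch to ribosome-free PURE with purified 50S and 30S proteins, checking that these give little GFP without 16S, because 50S preps often carry some 30S. If you need kit ribosomes, keep them scarce and put the spectinomycin resistance mutation C1192U into the library and controls, then titrate the drug from about 10 to 500 µM for the best active to dead ratio. Lowering the reporter concentration or screening other orthogonal pairs directly in PURE can also help.

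One pair to try replaces both the standard strong Shine-Dalgarno (SD) and the 16S anti-SD with their complements, keeping the spacing to the start codon. Native ribosomes pair poorly with this pyrimidine-rich site, so leak can fall to background, but check it with your leader. Supply purified S1, which this pair needs. The new subunits may read other messages, which is fine for your selection.

If the background falls but the active control stays dark, assembly is the next problem. Try native 16S with a standard RBS reporter in the ribosome-free mix to check the proteins. Should transcribed 16S remain inactive, move to an iSAT system in ribosome-free S150 extract, which supplies assembly and modification factors.

If the controls separate in bulk but still fail to enrich, look at loading and recovery. Aim for 0.1 to 0.3 library templates per droplet, with reporter in excess, and check that a single copy gives detectable signal. Recover with primers specific to your construct, since PURE can carry E. coli rDNA.

Before restarting from the original library, sort a 1:100 mix of active and dead once and look for at least tenfold enrichment by qPCR.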